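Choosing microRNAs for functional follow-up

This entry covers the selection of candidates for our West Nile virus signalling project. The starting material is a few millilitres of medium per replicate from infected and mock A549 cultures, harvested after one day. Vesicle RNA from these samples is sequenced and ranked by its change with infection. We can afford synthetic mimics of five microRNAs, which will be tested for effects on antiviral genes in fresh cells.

A useful shortlist depends on removing virion RNA before collecting vesicles. Otherwise, virions enter only the infected pellets, reducing useful depth and potentially adding host RNAs that rise in the ranking. Software cannot tell which particle carried a host read.

1. Run a pilot with no treatment, heat only, and heat with RNase. Require plaques and viral RT-PCR signal from untreated pellets, and neither after the combined treatment, since noninfectious material can still contain RNA. Stay under normal containment until inactivation is demonstrated.
2. Confirm that vesicles survive, because evidence for their preservation is only qualitative. Use electron microscopy for intact particles near 100 nm, blots for CD9, CD63 and Hsp70, and an RNA-selective stain. Compare several host RNAs by RT-qPCR in mock preparations with and without treatment, allowing for loss of unprotected RNA.
3. Process all study samples identically, or treatment effects will enter the shortlist. Begin by removing debris at 5,000 × g for 1 hour at 4°C.
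4. **Bring RNase A to 1 U/mL first, then incubate for 1 hour at 56°C without detergent.** Heat ruptures the less stable virions and the enzyme destroys what they release, while surviving vesicle membranes shelter their contents. Omitting the enzyme leaves residual viral RNA, and omitting heat leaves virions sealed.
5. Centrifuge for 15 minutes at 3,000 × g and 4°C, saving the supernatant, so that denatured serum protein stays out of the preparation.
6. Precipitate with ExoQuick-TC according to its instructions, as this suits small volumes.
7. Take off all liquid and immediately add strong denaturing lysis reagent, so that carried-over RNase cannot degrade the cargo.
8. Sequence, and choose five well-detected microRNAs that increase consistently across replicates. Describe them as candidates from mixed, treated vesicles, since some cargo may have been lost. Use the mimics for functional tests, because heated vesicles may not retain protein activity.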